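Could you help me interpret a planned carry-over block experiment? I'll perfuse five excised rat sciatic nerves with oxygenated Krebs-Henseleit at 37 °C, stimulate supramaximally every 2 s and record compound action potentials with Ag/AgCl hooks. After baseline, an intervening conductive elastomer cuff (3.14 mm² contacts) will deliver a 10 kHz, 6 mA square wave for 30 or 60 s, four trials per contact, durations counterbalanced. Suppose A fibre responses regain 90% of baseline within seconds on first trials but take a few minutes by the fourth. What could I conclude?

You could conclude that the stimulation produces a reversible carry-over block of A fibres, with recovery slowing over repeated applications. That pattern fits a cumulative effect, in which the compound action potential returns before the nerve has completely reset.

With 6 mA, it is natural to ask whether the slow recovery is really injury from electrode reactions or pH shifts. That would require enough charge to drive irreversible chemistry at the contacts. At 10 kHz each phase lasts 50 µs, so it carries 0.3 µC, or roughly 10 µC/cm² over 3.14 mm². This is a modest load for a conductive polymer electrode, and a charge-balanced wave reverses it in the next phase. The nerve is also perfused with buffered solution. Most tellingly, the responses come back. Axons damaged enough to stop conducting would be expected to leave a persistent deficit that deepened with each trial, whereas yours regain 90% of baseline within minutes even on the fourth. Lasting damage is therefore a poor explanation for this result.

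Counterbalancing means that the trend cannot be put down to the 60 s applications falling later. Supramaximal test pulses make the response insensitive to small drifts in threshold, and sampling every 2 s easily separates seconds from minutes, although the fastest recoveries will be timed only coarsely.

Report time to 90% recovery against trial number and block duration, treating the five nerves as the independent replicates. Altered sodium and potassium gradients or slow sodium channel inactivation could act on this timescale, though these recordings would not distinguish between them. In practical terms, recovery time in this preparation depends on recent blocking history, so a first trial will underestimate the carry-over seen with repeated use.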